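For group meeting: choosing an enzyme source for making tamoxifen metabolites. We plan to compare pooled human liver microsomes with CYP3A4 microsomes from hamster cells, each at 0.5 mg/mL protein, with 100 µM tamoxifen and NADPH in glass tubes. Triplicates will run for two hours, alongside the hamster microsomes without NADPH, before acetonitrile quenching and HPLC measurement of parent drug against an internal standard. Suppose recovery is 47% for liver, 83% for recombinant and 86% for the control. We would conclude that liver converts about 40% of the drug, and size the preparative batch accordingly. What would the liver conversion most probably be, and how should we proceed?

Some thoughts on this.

Let me turn the 40% into a rate. The gap between 86% and 47% is 39 µM, or 78 nmol per mg of protein. Over two hours that requires about 650 pmol per minute per mg, sustained throughout. For tamoxifen, whose main route is N-demethylation, I'd expect pooled liver microsomes to manage something nearer 100 to 200 initially. That gives 6 to 12 µM even without any slowing, and microsomes do lose activity over two hours, while tamoxifen can itself inactivate CYP3A4. Other P450s and flavin monooxygenase will add something, but probably not enough to close the gap.

So where else could the parent go? Tamoxifen is very lipophilic, and 100 µM is well above its solubility in neutral buffer. Much of it will be in membranes, on surfaces or precipitated. Glass helps with adsorption and acetonitrile should release much of the bound drug, but some can be lost in sampling or with the protein pellet. An internal standard added at the quench won't necessarily track those losses.

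Your control would account for this if it contained the same material, but it contains hamster cell microsomes. Equal protein doesn't mean equal lipid, aggregation or extraction recovery. It tells you that the recombinant preparation converted about 3%, perhaps indistinguishable from zero, and leaves the liver background unmeasured. Triplicates would simply reproduce any such bias.

My best estimate is that liver conversion is around 10%, possibly less, with much of the remaining deficit being unrecovered parent. The exact figure is uncertain, but I think 40% is unlikely, and a batch sized on it could fall short about fourfold or more. Repeat the small liver incubation beside the same liver microsomes without NADPH, and quantify the metabolites you want directly against standards. Choose the enzyme source and batch size from that measured product yield.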